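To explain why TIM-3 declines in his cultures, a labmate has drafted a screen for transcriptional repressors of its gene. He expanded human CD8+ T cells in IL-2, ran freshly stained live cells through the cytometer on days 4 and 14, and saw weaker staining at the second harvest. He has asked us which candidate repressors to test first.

Reading weaker live-cell staining as lower expression is customary, but it overlooks TIM-3 held inside late effectors. Total protein may have risen, leaving no shutdown to explain. Before choosing candidates, he should surface-stain two aliquots from each day, fix and permeabilize both, and restain one with the same conjugate. He should then calculate background-corrected late/early ratios separately for surface and total signal, checking the total by whole-cell immunoblot because the paired stain needs validation. If only the surface signal falls, he should investigate the protein's localization before screening repressors.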